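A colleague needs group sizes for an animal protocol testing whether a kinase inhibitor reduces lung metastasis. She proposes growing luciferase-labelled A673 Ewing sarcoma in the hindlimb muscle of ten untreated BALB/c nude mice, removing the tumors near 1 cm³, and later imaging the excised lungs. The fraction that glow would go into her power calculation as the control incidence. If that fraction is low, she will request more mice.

The calculation needs a different input. In BALB/c nudes, this A673 procedure leaves around half of untreated animals with lung metastases that are microscopic and missed by imaging. The larger lesions that glow in excised lungs occur in athymic nudes. Experience is mixed across labs, so she should confirm that her cells shine, image the pilot lungs, and compare all ten with hematoxylin and eosin sections.

With histological control incidence a, target treated incidence b, and their mean m, the number per group for 80% power at two-sided 5% significance is approximately:

n = [1.96√(2m(1−m)) + 0.84√(a(1−a) + b(1−b))]² / (a−b)².

Detecting a drop from 50% to 20% would take about 39 per group.

"How much can I trust the slides?" she asks. "What if they show nothing either?"

They find lesions that imaging and inspection overlook, though their own miss rate isn't established. If they are all negative, cut more levels. If both readouts stay blank, revisit the model before requesting animals. Otherwise, size the protocol from the incidence on the slides.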